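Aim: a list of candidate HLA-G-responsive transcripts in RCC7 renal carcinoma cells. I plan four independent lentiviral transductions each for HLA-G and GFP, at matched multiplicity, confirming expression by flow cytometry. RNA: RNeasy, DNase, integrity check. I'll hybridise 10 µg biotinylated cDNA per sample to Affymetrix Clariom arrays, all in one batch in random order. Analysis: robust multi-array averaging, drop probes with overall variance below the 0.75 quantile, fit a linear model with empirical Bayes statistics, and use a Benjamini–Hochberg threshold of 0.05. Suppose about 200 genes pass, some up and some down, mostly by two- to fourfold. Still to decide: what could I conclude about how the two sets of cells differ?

Could the arrays or the analysis have produced these differences? A hybridisation artefact would have to track with HLA-G across four independent transductions per group, which is unlikely with one batch in random order. Probe-specific affinity is shared by both groups. Normalisation could mislead if most transcripts shifted in one direction, but about 200 genes moving both ways gives no hint of that.

Benjamini–Hochberg addresses the number of tests, and at 0.05 I would nominally expect up to about ten false entries. Variance filtering before empirical Bayes moderation makes that figure approximate, but replicated two- to fourfold changes are well above ordinary array noise, so the bulk of the list should hold. The filter may also discard subtle responses, so absence from the list means little.

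I could conclude that HLA-G-transduced RCC7 cells differ from GFP-transduced cells in the abundance of roughly 200 transcripts, some higher and some lower, mostly by two- to fourfold. That is a sound list of candidate HLA-G-responsive genes, covering both direct and downstream effects.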